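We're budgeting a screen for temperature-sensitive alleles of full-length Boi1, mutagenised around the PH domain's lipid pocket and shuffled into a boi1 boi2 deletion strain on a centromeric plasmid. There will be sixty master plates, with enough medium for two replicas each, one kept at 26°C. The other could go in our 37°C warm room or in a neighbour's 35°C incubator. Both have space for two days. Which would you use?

With one selective plate, you are trusting a single level of stress to reveal every defect. It's natural to choose the highest, but stress also changes a cell's chemistry, and some changes can make up for a mutation. Where that happens, the order of the settings tells you little about which is hardest on the mutant.

Your library is aimed at a lipid-binding site, and heat increases the supply of the lipid PI(4,5)P2. That may be enough to keep some impaired proteins working in the warm room. Their colonies would look ordinary and go in the bin, and you might decide that this region yields few conditional alleles.

Use the neighbour's incubator. The choice rests on a particular fact about full-length Boi1: mutations near the pocket can prevent growth at 35°C while allowing fairly good growth at 37°C. The evidence covers only a few related alleles, so if you can find medium for a third replica, use both warm temperatures. Either way, 35°C belongs in the primary screen, because you can only retest what you've kept.

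Check the shelf temperature, score at two days, and spot your picks with wild type at 26, 30, 35 and 37°C. If one revives at 37°C, keep it and repeat the series.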